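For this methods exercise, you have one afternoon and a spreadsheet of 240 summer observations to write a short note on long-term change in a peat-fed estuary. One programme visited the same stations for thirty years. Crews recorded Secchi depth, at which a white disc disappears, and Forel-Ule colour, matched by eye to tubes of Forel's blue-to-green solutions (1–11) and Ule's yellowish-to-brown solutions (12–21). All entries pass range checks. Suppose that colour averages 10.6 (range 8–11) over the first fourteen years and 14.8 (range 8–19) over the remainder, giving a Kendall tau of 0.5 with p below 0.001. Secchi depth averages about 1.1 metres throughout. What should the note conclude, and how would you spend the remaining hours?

Browning is plausible in a peat-fed estuary, but look at the early numbers before accepting it. A mean of 10.6 with a maximum of 11 requires at least 60% of readings to be exactly 11. For fourteen years, then, most observations sat on the last Forel tube and none went one step beyond it. Later readings reach 19, while the minimum stays at 8.

What could produce that without any change in the water? Moving stations or seasons could, but these are summer visits to the same places. New observers might shift matches by a class or two, but would hardly create a wall precisely where the two sets of solutions meet. Crews carrying only Forel's tubes would. They would record browner water as 11, the nearest available match, and adding Ule's tubes would raise the mean overnight. Every entry would pass a range check, and the Kendall test would be highly significant.

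Does Secchi depth separate the explanations? Strong browning would usually reduce it, so a steady 1.1 metres leans towards a change of kit. It is not decisive, because sediment may control transparency. The pile-up at 11 is the stronger evidence, and I think a restricted early scale is very likely, though the spreadsheet cannot prove it.

Spend the first hour plotting individual readings by year and station, looking for values above 11 appearing everywhere at once. Then put both periods on a common footing by recoding everything as either below 11 or at least 11, and compare the yearly proportions. A shrinking share below 11 would suggest a real change at the greener end, while a steady share would leave change among browner waters unknowable. Use the remaining time to write, and to ask the programme which tubes the early crews carried.

The note should conclude that average transparency was broadly stable and that the apparent colour increase probably reflects an extension of the scale after year fourteen. These records neither establish thirty years of browning nor rule it out.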